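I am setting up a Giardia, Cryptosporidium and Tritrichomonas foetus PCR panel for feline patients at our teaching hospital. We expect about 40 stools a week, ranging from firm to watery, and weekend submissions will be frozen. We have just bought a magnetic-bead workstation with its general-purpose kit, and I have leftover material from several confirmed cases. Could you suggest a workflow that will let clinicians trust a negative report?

The kit alone may leave almost every extract inhibited, whatever the stool's consistency. I would put a lipid-removing wash ahead of lysis. DNA should mostly stay in the solids, and the delay can shrink by three or four cycles.

1. Homogenize, and weigh 100 mg into a chloroform-resistant tube.
2. In the hood, add 1 mL of chloroform:methanol, 2:1 by volume. Shake hard for 30 seconds and vortex for 10.
3. Spin at 2,000 rpm for five minutes, harder if separation is poor.
4. Send both liquid layers to halogenated waste. Save all solids, including those between layers.
5. Dry at 40°C for at least ten minutes, until no solvent remains, and start the kit.

First run your confirmed cases both ways, fresh and frozen. Freezing ruptures trophozoites, and the wash is unproven on such material, nor has it been compared with bead beating or inhibitor-removal buffers. Switch if positives appear at least as early and spiked control DNA is less delayed.

Keep spiking routinely, because substantial inhibition often persists. When the control lags same-run water by over three cycles, dilute or repurify before reporting a negative.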